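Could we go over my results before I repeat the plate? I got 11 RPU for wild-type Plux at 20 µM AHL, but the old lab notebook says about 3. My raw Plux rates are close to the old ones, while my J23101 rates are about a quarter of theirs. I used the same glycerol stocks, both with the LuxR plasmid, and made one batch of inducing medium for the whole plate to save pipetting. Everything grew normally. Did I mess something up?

The discrepancy is in your J23101 reference: a fourfold lower denominator turns 3 RPU into about 12, so Plux itself looks fine. My best bet is the shared medium, which gave your reference 20 µM AHL too. Matching conditions is usually sound, but LuxR with AHL can repress J23101 while growth stays normal, and at that dose it could explain your whole drop. The mechanism is unknown and the size may vary between setups, so confirm it in yours and check whether the old reference was measured uninduced.

The other candidate is a bad reference culture, either a low-expressing mutant that took over or a wrongly picked colony. Both can happen with a good glycerol stock and still grow normally.

First check the reference's well assignments and background subtraction, since an error there could be fixed without repeating anything. Then streak both the stock and, if you still have it, the culture you used, and look for dim colonies under blue light. On the repeat, run three fresh reference colonies in plain medium, solvent alone and 20 µM AHL, at the same gain. Keep the LuxR plasmid in the reference to match the burden, and calculate RPU from the solvent-only wells.

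If only AHL lowers the rate, that points to repression, and J23101 without LuxR should be unaffected. You can try 1 µM, which usually saturates Plux, but still keep AHL out of the reference, since lower doses can repress it too. If solvent lowers the rate, use a more concentrated stock. If all recover, it was that culture. If all stay low, sequence the reference plasmid and retransform. Don't use the 11 RPU in the meantime.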